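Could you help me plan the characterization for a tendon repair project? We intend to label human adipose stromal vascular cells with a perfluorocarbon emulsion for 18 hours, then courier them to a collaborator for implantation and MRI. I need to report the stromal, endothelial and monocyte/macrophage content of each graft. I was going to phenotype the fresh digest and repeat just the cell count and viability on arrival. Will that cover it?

Add a direct count of monocytes and macrophages on arrival. In human blood mononuclear cells, overnight labeling with at least one such emulsion, followed by transport, reduces the measured CD11b+CD14+ fraction to around a tenth of the cultured unlabeled value. Viability stays much the same. Adipose cells may behave differently, but your present plan could not tell you.

1. Divide each donor's digest into labeled and unlabeled cultures, with the same vessels, harvest and courier. The fresh digest cannot serve as this control, because culture itself can change the mixture.

2. Start with one pair. Stain for viability, CD45, CD11b, CD14, HLA-DR and CD64 alongside your stromal and endothelial markers, and add counting beads.

3. Acquire generously. As a placeholder taken from blood cells, multiply the unlabeled CD11b+CD14+ fraction by 0.05 and divide your event target by the answer. If that fraction were 20% of leukocytes, 1,000 events would take 100,000 live CD45+ singlets. Extra events improve precision, but they cannot make the remaining CD14+ cells representative.

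4. Count live monocytes and macrophages using CD45, CD11b, HLA-DR and CD64, and only then inspect CD14. This is the step that matters most, as it separates having fewer cells from having dimmer ones. Cells per tube equal cell events divided by bead events, times beads added. Scale that to the whole harvest. Total CD11b+ frequency is no substitute.

5. If the two counts are close, confirm with further donors and continue, leaving CD14 out of the gate if it is weak.

6. If the labeled count is lower, plan grafts from that yield. You could pool a cold EDTA rinse of the flask with the harvest and recount, although this has not been shown to help.

Use your next digest for the paired run, and report graft composition from the cells as they arrive.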